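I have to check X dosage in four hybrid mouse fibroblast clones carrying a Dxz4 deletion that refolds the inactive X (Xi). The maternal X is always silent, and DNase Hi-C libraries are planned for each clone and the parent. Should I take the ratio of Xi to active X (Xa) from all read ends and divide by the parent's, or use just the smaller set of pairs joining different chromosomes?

More reads are tempting, but I would be measuring amount with a signal that may also respond to shape, in samples made to differ in shape. Whenever a second trait feeds a score, the group with more of it gets undeserved credit. In brain imaging, a smoothing method that respects anatomy can look more accurate simply because it smooths less.

My second trait is probably folding, which could change how many contacts within a chromosome are recovered. I couldn't have reasoned out the direction, but in the few lines examined these cis pairs overcount the Xi. Refolded clones can read about 1.2, so I might discard a good one for having an extra Xi in a fifth of its cells.

Dividing by the parent won't rescue me, because its inflation can be smaller. I'll use only interchromosomal (trans) pairs, deduplicated, with mapping quality at least 30 at both ends, dropping those that join the two Xs. I'll assign each end by its own variants, then divide the maternal/paternal ratio on X by the pooled ratio for autosomes, omitting any obvious outliers.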